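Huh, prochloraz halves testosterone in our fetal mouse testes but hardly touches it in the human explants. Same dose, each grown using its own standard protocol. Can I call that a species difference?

Not yet, because species and protocol changed together. My first suspect would be gonadotropin: human explants often get hCG or LH while fetal mouse testes are often grown without. In human fetal explants, hCG can mask suppression by ketoconazole, probably by offsetting a partial enzyme block. This varies between labs and may not extend to prochloraz, so check it as below. Next come serum or albumin, which can bind prochloraz and lower the free dose, then tissue size, medium volume and exposure time. Developmental stage matters too, especially if your human tissue is adult.

The quickest check is to measure progesterone, 17-hydroxyprogesterone and androstenedione in saved media. Prochloraz inhibits CYP17A1, so a raised ratio of progesterone to androstenedione in the human cultures would suggest it reached the enzyme but testosterone output held up. No shift points to lower exposure or lower sensitivity. Add pregnenolone and DHEA if you can, since human testis favours that route.

Then culture both species at comparable stages in the same medium and format, with and without hCG, using vehicle and about 0.1 to 30 µM prochloraz. Keep hCG and LH out of the base medium, since human fetal explants in serum-containing medium generally make enough testosterone without them to show inhibition. Include 1 µM ketoconazole as a positive control, check viability, and aim for four or five donors and litters. Human fragments vary widely, so normalise each to its own first day of untreated secretion.

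If the IC50s remain clearly apart, you have a good case for a species difference. Until then, report different responses under the respective culture conditions.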